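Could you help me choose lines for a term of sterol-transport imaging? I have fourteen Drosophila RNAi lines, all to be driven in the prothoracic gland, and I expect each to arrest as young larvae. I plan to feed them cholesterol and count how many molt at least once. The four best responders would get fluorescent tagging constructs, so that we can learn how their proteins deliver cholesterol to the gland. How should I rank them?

Ranking by one molt is the usual shortcut, but it could fill your shortlist with genes unrelated to transport. Cholesterol carries most larvae with a broadly weakened ecdysone pathway to a small second instar, which some reach unaided.

Give every line vehicle, cholesterol and ecdysone in replicate, and count third instars on day 5 at 25°C. Once ecdysone rescue works, rank by (cholesterol − vehicle)/(ecdysone − vehicle), using third-instar fractions. Values near one mean ecdysone-like rescue. Keep following the cholesterol groups, and build constructs only for lines that go on to develop normally.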